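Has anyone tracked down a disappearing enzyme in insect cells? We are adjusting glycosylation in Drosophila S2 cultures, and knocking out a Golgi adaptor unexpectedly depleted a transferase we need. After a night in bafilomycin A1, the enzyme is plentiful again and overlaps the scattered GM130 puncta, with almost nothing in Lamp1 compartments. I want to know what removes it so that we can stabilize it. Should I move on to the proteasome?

Adding bafilomycin and looking for lysosomal accumulation is the standard test, but it assumes that cargo keeps moving. The same proton pump acidifies the Golgi, and an overnight block can leave an enzyme there that would otherwise have been digested in lysosomes. This stalling is deduced from staining patterns and differs among cell lines, so you will have to check S2 cells yourself.

Start with your existing material. Use transferase-null cells to identify spurious dots, then calculate Golgi/total and lysosome/total fluorescence. Run untreated lysates without losing the small proteins, and take long exposures. Tagging the endogenous cytosolic tail can expose remnants whose luminal epitopes are gone.

Spend most of your effort on purifying lysosomes without bafilomycin:

1. Set up control and knockout cultures in pairs. One of each pair gets E64d, leupeptin and pepstatin A for 24 hours before collection, and the other gets no inhibitors.
2. Load all four with dextran-coated magnetite for 24 hours, followed by a 24-hour chase ending at collection.
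3. Disrupt the cells without detergent, spin out nuclei, and collect lysosomes on a magnetic column. Verify enrichment in your fly cells and test for Golgi and endoplasmic reticulum carryover.
4. Blot for precursor, mature enzyme and fragments, dividing each by a lysosomal membrane marker. Costain sister cultures for the enzyme and Lamp1.

Controls may contain some lysosomal enzyme, so the persuasive result is an excess in the knockout along with fragments. However, ongoing digestion can leave the knockout lane fainter than the control. Look for fragments regardless, and for recovery with the protease inhibitors. Failure to recover it settles nothing, since the inhibitors do not reveal cargo in every line.

Finally, see whether bafilomycin suppresses the fragments, using the images to interpret why. If your transferase is normally clipped, block the responsible protease and purify again to see whether it still arrives.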